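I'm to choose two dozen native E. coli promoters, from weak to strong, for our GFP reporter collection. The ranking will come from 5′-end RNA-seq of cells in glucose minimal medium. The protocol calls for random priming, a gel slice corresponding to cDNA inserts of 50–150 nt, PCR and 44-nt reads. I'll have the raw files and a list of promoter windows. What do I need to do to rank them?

My biggest risk is calling a promoter weak because its reads never aligned. The slice doesn't guarantee long inserts, and I should expect around half the reads to reach the 3′ adapter. Demanding 44 matching bases would penalize any promoter that yields mostly short inserts.

That fraction isn't widely confirmed, so I'll start by searching a sample of our raw reads for adapter and plotting its start position. If it's rare and almost everything aligns, full-length alignment will do. Otherwise, I'll proceed as follows.

1. I'll match whole reads exactly and put the hits aside. Then I'll take one base off the 3′ end of the leftovers and match again, repeating to a provisional floor of 14 nt. Chance matches number about 2G/4^k for k bases, which is 0.03 at that floor with G = 4.6 Mb.

2. I'll put shuffled reads through the same process and trust only lengths where the real ones map clearly more often.

3. I'll count every 5′ position by strand and matched length. Reads with n locations get 1/n at each, and unique reads also get their own table.

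4. I'll label an insert short only if adapter follows its match, since a sequencing error can stop a match too. If the remainder is too brief to recognize, I'll keep the position with no insert length.

5. Before pooling anything, I'll compare sets of promoter windows with non-promoter controls at each length, using (reads in the windows / all mapped reads of that length) / (total window length / G). Even coverage gives 1. This will expose differences that a single total could hide.

The candidate sheet will show counts by length, with any confirmed short lengths described as insert lengths. I'll choose the two dozen from promoters whose order holds up in uniquely mapped reads of trusted lengths.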